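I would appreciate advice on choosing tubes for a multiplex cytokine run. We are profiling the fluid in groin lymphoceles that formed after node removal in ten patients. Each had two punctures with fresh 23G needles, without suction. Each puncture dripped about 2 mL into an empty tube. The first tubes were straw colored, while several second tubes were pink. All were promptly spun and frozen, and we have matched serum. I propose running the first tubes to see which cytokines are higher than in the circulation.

A hasty answer would send you to the pink second tubes for better recovery, and could add blood proteins to your results for no gain.

That preference belongs to sampling solid lymph nodes without suction. There, the needle retains only microliters, which must be flushed out at roughly hundredfold dilution. A sparse first pass can then fall below detection, and limited evidence favors the first flush of the second pass despite its color.

Your punctures each delivered about 2 mL into an empty tube. You have undiluted fluid and can pipette a known volume, so the concentration does not depend on how much a needle happened to retain. Run the first tubes as you proposed.

1. Thaw the first-puncture supernatants on ice, mix gently, and aliquot them. Keep the number of thaws equal across patients, and leave the second tubes in reserve.
2. Review the collection records for visible blood, hemolysis, or processing delays, and flag affected samples before seeing results.
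3. Check dilution linearity and spike recovery on a few samples, since the kit may not be validated for this fluid. Choose a dilution that puts readings within the standard curve.
4. Run fluid and serum in duplicate with blanks, standards, and quality controls, placing each patient's pair on the same plate. Use the kit's normal serum dilution, as there is no needle flush to imitate.
5. Multiply each reading by its dilution factor, and mark values outside the quantifiable range.
6. Calculate each patient's log fluid-to-serum ratio for each cytokine. Report the average with a confidence interval, and adjust paired tests for multiple comparisons.

A raised ratio shows that a cytokine is more concentrated in the lymphocele. It does not tell you whether it was made there, arrived in lymph, or escaped from damaged cells.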